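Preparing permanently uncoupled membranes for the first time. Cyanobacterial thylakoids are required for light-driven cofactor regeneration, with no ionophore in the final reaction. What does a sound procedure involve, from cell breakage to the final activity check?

Strip F1 with EDTA, leaving Fo as a proton leak. Work cold, in dim light.

1. Bead-beat cells in 50 mM MES (pH 6.5), 10 mM MgCl₂, 5 mM CaCl₂ and 25% glycerol.
2. Clear at 3,000 g, then pellet at 40,000 g for 30 minutes. Reserve an untreated control.
3. Rinse away divalent cations, then incubate for ten minutes in 1 mM EDTA, 2 mM Tricine (pH 7.8), at 0.1 mg chlorophyll/mL.
4. Pellet and discard the supernatant before restoring the original buffer, because F1 can rebind.
5. EDTA also strips the phycobilisome antennae, which can mask the gain from uncoupling. Unless your light is saturating, incubate both preps with purified phycobilisomes (about 3.6 µg phycocyanin per µg chlorophyll, 20 minutes, dark, room temperature), then pellet.
6. Follow light-driven NADP⁺ reduction at 340 nm with ferredoxin, its reductase and cytochrome c6. Uncoupled membranes are active, and gramicidin won't accelerate a test aliquot.

If it does, repeat from step 3. If stripping destroys water oxidation, shorten it or supply electrons with ascorbate/DCPIP.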